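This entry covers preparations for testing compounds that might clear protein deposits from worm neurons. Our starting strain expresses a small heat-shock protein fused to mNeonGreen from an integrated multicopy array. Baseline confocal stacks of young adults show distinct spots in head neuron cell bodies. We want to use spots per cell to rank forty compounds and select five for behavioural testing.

1. Image mNeonGreen alone before dosing, matching promoter, expression, neurons and age. It is monomeric in vitro yet can form largely immobile somatic foci, so your ranking could reflect effects on the tag. Compare focus size and frequency without saturation.

2. Remake the fusion with mEYFP, confirming A206K, and compare both versions at similar, preferably native, expression. This tag stays diffuse, whereas plain EYFP and mCherry can aggregate.

3. Do not substitute lower dosage or a terminal switch for these controls. Both retain mNeonGreen, whose foci persist weakly at single copy.

4. Photobleach spots and diffuse regions in about ten animals per condition to assess mobility. Start with 200 ms at full power and record for 45 seconds. After background and imaging-loss correction, calculate (final − postbleach)/(prebleach − postbleach). Low recovery fits tag aggregates but also genuine deposits.

5. Rank compounds only on spots that survive the swap, are absent from the tag-only strain and agree with antibody staining. Evidence about fusions is lacking, so each strain needs this check.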